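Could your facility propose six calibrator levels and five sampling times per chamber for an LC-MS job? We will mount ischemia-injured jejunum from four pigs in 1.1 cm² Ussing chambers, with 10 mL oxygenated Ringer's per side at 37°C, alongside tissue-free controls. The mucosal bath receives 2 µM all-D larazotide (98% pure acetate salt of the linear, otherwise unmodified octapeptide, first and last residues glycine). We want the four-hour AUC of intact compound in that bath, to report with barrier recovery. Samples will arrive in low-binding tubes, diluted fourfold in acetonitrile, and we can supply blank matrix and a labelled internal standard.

Each mucosal bath starts with 20 nmol of peptide, which circulates past chamber walls, gas bubbles and just 1.1 cm² of tissue. Injured mucosa exposes and sheds peptidases that could quickly remove ordinary larazotide and force very early sampling. Here, however, every chiral residue is D. Glycine is achiral, so terminal trimming remains possible, but nearby D residues should hinder it. Persistence or gradual decline is therefore more likely than disappearance within minutes, and trimmed products would differ in mass from the intact analyte.

Some molecules will cross the damaged epithelium. Even a generous permeability of 10⁻⁵ cm/s clears only about 0.16 mL in four hours, under 2% of the bath. Others may stick to the apparatus or become concentrated as gassing evaporates water. Both processes change the actual exposure, so they belong in the AUC, and the tissue-free controls already indicate their size. Five withdrawals of 50 µL remove only 2.5% of the volume and need no replacement.

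Once withdrawn, the peptide enters 75% acetonitrile, which precipitates most protein and largely stops digestion during the wait for analysis. Low-binding tubes limit adsorption in transit, while blank matrix and the labelled standard address suppression by Ringer's salts and shed material. An achiral column cannot distinguish D from L larazotide, but no L form is being dosed.

The starting concentration reaches the facility as 500 nM, comfortably measurable by LC-MS. The curve should extend somewhat above that value and far enough below it to accommodate substantial loss. Sampling should span the full four hours, with modest early weighting to capture any initial decline.

The job can proceed as described. Use six matrix-matched calibrators at bath-equivalent concentrations of 0.05, 0.2, 0.5, 1, 2 and 3 µM, corresponding to 12.5, 50, 125, 250, 500 and 750 nM after dilution. Sample each chamber immediately after mixing and at 30, 60, 120 and 240 minutes, then calculate the trapezoidal AUC from the measured bath concentrations.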